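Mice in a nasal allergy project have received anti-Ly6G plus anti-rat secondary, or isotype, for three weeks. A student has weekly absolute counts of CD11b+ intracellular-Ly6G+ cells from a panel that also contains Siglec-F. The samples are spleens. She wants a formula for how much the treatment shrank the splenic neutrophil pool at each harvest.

A neutrophil count sums Siglec-F+ and Siglec-F− cells. If their fractional losses are a and b, and p is the positive fraction in controls, total loss equals pa + (1 − p)b.

Pooling misleads when p is substantial and the losses differ, as can happen in the nose, although evidence there is mixed. Her question concerns spleen, where Siglec-F+ neutrophils are scarce, as a glance at her controls can confirm. With p near zero, total loss approximates b.

She can therefore use ordinary totals each week: 100 × (1 − treated mean / isotype mean), with a confidence interval.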